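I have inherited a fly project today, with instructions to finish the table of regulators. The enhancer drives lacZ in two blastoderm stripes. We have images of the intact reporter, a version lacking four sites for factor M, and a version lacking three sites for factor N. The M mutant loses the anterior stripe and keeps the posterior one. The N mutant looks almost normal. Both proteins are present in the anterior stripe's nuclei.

My first impulse is to enter "activator" for M and "no role" for N. But I have only seen N's sites removed while M could still bind. If M's job is to keep N from repressing, I would get these same images. Both entries must wait for a construct lacking all seven sites.

I'll check the substitutions against predicted and footprinted sites, then stain the four lines in one batch with a reference probe. I'll normalize to that reference and score the stripes separately, so the posterior one cannot dilute the effect.

The number I most need is double minus M mutant for the anterior stripe. If it is clearly positive while N mutant minus wild type stays near zero, the M sites counter repression through the N sites. If both are positive, N is an ordinary repressor. Without rescue, M may activate or may block something untested.

A rescued stripe that is too wide would make me suspect damage to another repressor's site. My table will name sites until we confirm the proteins.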